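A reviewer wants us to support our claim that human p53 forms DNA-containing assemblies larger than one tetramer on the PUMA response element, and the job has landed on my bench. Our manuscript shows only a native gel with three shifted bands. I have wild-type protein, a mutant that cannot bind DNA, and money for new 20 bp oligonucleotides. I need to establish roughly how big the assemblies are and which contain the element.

Most people would first rerun the native gel with more markers, but charge and shape would still confound the sizes. They might dismiss an SDS gel because glutaraldehyde hardly reacts with duplex DNA, so the probe ought to fall off. In fact, mildly fixed p53 retains short duplexes during cold SDS electrophoresis. One gel can answer both of my questions, provided I image the DNA.

1. I will order the element and a nonspecific duplex with different infrared dyes, so they can compete in one lane.
2. I will titrate fresh glutaraldehyde from 0.01% to 0.5% and take a low dose that captures the tetramer, probably 0.025%. Too much distorts migration.
3. Each 50 µl reaction will contain at most 2.5 µg protein and 250 ng DNA. I need each probe separately, both together, protein alone, and the mutant with probe.
4. After 15 minutes at 25°C, I will fix for 20 minutes and add SDS sample buffer. I will avoid heat, having never tested retention after it.
5. The 4–12% MOPS gel will run at 4°C and 150 V until the 50 kDa marker is three-quarters down, about 3.5 hours. Free probe may be gone by then.
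6. I will scan both channels, stain the protein, and align the images.

Dye should mark the tetramer near 260 kDa and progressively fainter bands at intervals of 200–250 kDa. The mutant should oligomerize but stay dark. For each lane, I will divide double-tetramer dye by single-tetramer dye, expecting a little over half for a good site and a quarter or less for nonspecific DNA. That ratio and the competition lane address specificity, while dye relative to stain estimates loading.

I will cross-check against native gels and claim no affinities, since the retained fraction is unknown. Co-migration will not settle exact stoichiometry or geometry, so questions about arrangement may need electron microscopy.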